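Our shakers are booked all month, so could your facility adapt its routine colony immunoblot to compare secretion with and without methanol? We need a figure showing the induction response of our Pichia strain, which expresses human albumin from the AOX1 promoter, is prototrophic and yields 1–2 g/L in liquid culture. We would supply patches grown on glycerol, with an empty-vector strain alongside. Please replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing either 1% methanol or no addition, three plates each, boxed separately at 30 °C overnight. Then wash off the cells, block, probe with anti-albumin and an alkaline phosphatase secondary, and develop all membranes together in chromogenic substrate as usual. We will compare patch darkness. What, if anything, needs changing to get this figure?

The practical side should transfer well. Your prototrophic strain needs no supplements, separate boxes keep methanol vapour off the controls, and the empty-vector strain will reveal cross-reactivity or endogenous phosphatase. Growth will differ between the media, though yeast extract and peptone will keep cells making protein on both.

That raises the question of what the cells do with no addition. AOX1 is repressed by glycerol as well as induced by methanol. Once the carried-over glycerol is consumed, these cells should derepress, expressing at perhaps a few percent of the induced level. The empty-vector strain cannot reveal this because it makes no albumin.

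Would a few percent show? Liquid titres translate only roughly to plates, but a strain yielding 1–2 g/L could plausibly deposit micrograms beneath an induced patch overnight, and therefore tens of nanograms or more without methanol. Alkaline phosphatase blots detect around a nanogram, and their darkness levels off as precipitate builds up. I would therefore expect substantial colour in the control while the induced signal saturates, making strong induction look weak or absent. Developing the membranes together would not prevent that compression.

Shorter development might recover some contrast, but keeping the promoter repressed tackles the cause and matches the usual switch from glycerol to methanol in liquid culture. The figure would then show the combined response to removing glycerol and adding methanol, with darkness as a qualitative readout.

We can run this for you with the no-addition plates replaced by the same agar containing 2% glycerol, and the figure labelled "glycerol versus methanol". Please supply fresh, thin, evenly sized patches so that the controls are unlikely to exhaust their glycerol overnight. The rest can stay as you proposed.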